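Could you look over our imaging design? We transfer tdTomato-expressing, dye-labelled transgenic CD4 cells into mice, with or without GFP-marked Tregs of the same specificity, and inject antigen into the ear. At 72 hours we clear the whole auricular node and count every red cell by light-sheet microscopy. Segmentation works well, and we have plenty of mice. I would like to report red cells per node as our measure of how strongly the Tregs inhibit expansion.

Even a perfect image counts only the cells that are still in the node. Control responders divide and emigrate, while antigen-specific Tregs seem to keep divided cells in place. Your suppressed mice could thus have the fullest nodes at 72 hours.

The most useful change is to add days and organs. Take at least three to five mice per arm on each of days 3, 4 and 5, shifting those days if a responder-only pilot shows that the node empties earlier or later. Keep imaging the draining node, but dissociate the spleen, injected ear and a distant node for flow cytometry with counting beads. Exclude GFP-positive cells. Use parallel mice for draining-node dye profiles, since generations are hard to resolve in cleared tissue, and include Annexin V and a viability stain.

Plot every site against time. Crowded nodes alongside sparse spleens and ears point to delayed exit. Brighter dye and fewer responders across sites, without extra death, support inhibited division.

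Evidence for retention is indirect and may not extend to your immunization, so let these plots show whether it applies.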